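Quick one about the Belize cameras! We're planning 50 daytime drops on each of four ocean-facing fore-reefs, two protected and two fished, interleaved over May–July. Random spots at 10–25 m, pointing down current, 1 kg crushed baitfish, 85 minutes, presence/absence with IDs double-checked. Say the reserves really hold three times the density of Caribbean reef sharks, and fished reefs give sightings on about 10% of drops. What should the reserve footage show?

The main step is converting density into presence or absence, because a drop counts only once however many sharks turn up. If sharks arrive roughly independently, sightings on 10% of drops imply about 0.105 visitors per drop. Tripling that gives about 0.316, and the chance of at least one is then 1 minus 0.9 cubed, or 27%. At these low rates, you lose little to saturation.

Water clarity or current could change how readily a given density produces sightings, since one sets the viewing range and the other carries the bait odour. To erase a threefold difference, though, the reserve cameras would need to be consistently about a third as effective. That is unlikely when all four sites are ocean-facing fore-reefs sampled at the same depths over the same months, particularly as sharks investigating bait tend to come close. Random placement and interleaving will average out much of the variation between drops. A remaining site difference of, say, 20% either way would move the expected reserve figure only to about 22–32%.

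Sharks may also travel together or favour particular stretches of reef. If the extra animals mostly joined existing groups, you would get more sharks per positive drop and a smaller rise in positive drops. Some clustering is likely, but it would have to be much stronger in the reserves to remove the contrast, and nothing here suggests that.

You should expect Caribbean reef sharks on about 27 of the 100 reserve drops, or 13 to 14 per reserve, against about 10 of the 100 fished drops. Sampling variation alone gives rough ranges of 18–36 and 4–16, respectively. That is about 2.7 times the sighting frequency, or an odds ratio near 3.3, and it should usually be a clear difference. Most reserve videos will still show no reef shark, and most positive ones will show just one.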